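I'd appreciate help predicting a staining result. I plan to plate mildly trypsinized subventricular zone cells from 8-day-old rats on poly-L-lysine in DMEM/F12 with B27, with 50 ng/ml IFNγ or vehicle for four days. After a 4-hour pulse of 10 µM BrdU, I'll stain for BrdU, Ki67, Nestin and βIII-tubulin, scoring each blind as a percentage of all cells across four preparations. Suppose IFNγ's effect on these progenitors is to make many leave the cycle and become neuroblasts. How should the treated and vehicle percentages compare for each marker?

This marker panel is most easily read in proliferating neural precursor cultures, where cycling, Nestin-positive cells give way to βIII-tubulin-positive progeny. It relies on the control retaining some cycling progenitors and on the markers separating the two states. Freshly plated neonatal subventricular zone meets these conditions reasonably well. Without added EGF or FGF2, vehicle cells will drift towards differentiation, but they would have to stop cycling almost entirely to hide a further fall. That is unlikely within four days for such proliferative tissue, although the baseline may be modest.

The markers also overlap in this material. Subventricular zone neuroblasts can still divide and can retain Nestin after acquiring βIII-tubulin. However, the supposed effect includes leaving the cycle, so both proliferation markers should respond, and four days allows appreciable turnover of Nestin. The overlap should soften the Nestin difference without reversing it.

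Cell death could alter percentages, since all are expressed relative to survivors. Uniform loss would change nothing, so it would have to be both large and selective. For illustration, raising βIII-tubulin from 30% to 45% by death alone would require losing nearly half of all the negative cells while sparing the positive ones. IFNγ at 50 ng/ml may cause some death, but nothing here suggests killing on that scale, and progenitor loss would push in the same direction as the supposed effect. Total and pyknotic nuclear counts on the same coverslips would indicate its contribution.

Treated cultures should therefore show lower percentages of BrdU-positive, Ki67-positive and Nestin-positive cells, and a higher percentage of βIII-tubulin-positive cells, than vehicle. BrdU should remain below Ki67 in both groups, because a four-hour pulse labels only the cycling cells that pass through S phase. The Nestin decrease may be proportionally the smallest, and some cells will carry both Nestin and βIII-tubulin.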